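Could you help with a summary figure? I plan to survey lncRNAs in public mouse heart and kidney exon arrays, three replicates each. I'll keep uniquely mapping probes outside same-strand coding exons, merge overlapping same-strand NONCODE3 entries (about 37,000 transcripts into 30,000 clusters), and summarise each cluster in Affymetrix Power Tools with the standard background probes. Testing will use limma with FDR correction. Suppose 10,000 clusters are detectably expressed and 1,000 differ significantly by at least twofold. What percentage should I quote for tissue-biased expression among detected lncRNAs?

Let's start with the denominator: we want detected lncRNAs, so we use the 10,000 expressed clusters.

Could merging blend differently regulated transcripts? Yes, but going from 37,000 entries to 30,000 leaves at least 23,000 single-transcript clusters. Many of the rest will be co-regulated isoforms sharing probes. Blending would need to be widespread to move our percentage much, and counting clusters avoids counting shared signal repeatedly.

Now we follow the sample through the chemistry. Reverse transcriptase can make unintended second strands, letting an abundant mRNA contribute signal to antisense probes. Our same-strand filter misses that, and background probes only estimate nonspecific hybridisation. We would need about 100 false hits to shift the figure by one point. Such signal is usually much weaker than the sense signal and requires opposite-strand overlap, so it mainly qualifies individual antisense candidates. We can flag those without abandoning the summary.

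So we quote 1,000/10,000, or 10%. Our caption can read: "Of 10,000 detected lncRNA clusters, 10% differed at least twofold between mouse heart and kidney," followed by the FDR threshold and detection rule.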